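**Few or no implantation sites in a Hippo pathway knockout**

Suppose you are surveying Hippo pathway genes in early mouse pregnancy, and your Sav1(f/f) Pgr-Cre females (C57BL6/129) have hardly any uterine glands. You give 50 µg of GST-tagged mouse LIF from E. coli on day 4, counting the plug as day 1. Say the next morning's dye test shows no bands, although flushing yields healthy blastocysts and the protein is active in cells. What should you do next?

**Cause:** The injection comes before this uterus is receptive. It responds weakly to progesterone on day 4 and approaches receptivity roughly a day behind schedule, so the blank result does not mean LIF is unable to rescue attachment.

**Remedy:** In the next females, give the same 50 µg intraperitoneally at 09:00 on day 5. Count sites on day 6 after 100 µL of intravenous 1% Chicago Blue in saline. Run vehicle-treated mutants too, as some attach on their own. Don't spend animals supplementing day 4 LIF with estradiol or with progesterone on days 1–4, since neither restores on-time implantation.

**What to expect:** Attachment returns, but decidualization is impaired. Examine Bmp2, Wnt4 and vessels in the primary decidual zone, comparing day 7 mutants with day 6 controls. Use induced diapause if you need decidual markers to match identically treated controls.

**Other knockouts in the survey:** The later timing is not established for them. Before recording any as unresponsive to LIF, compare day 4 LIF, day 5 LIF and vehicle, score on day 6, and flush the horns without sites.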